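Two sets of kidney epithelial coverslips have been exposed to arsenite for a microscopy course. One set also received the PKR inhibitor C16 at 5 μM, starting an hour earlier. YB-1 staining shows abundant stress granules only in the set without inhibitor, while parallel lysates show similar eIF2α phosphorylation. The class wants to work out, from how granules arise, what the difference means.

Phosphorylated eIF2α slows initiation, so polysomes release mRNA. Call that amount R, and the cytoplasm's protein capacity to keep it soluble P. In the proposed model, granules appear when R exceeds P.

Kinase identity concerns only R. But C16, like actinomycin D, brings nuclear HuR and TIA-1 into the cytoplasm, plausibly raising P. Granules can therefore vanish at unchanged phosphorylation.

Such movement lowers Q = mean nuclear HuR intensity ÷ mean cytoplasmic HuR intensity. Measure Q per cell after C16, with and without arsenite, against vehicle. A decrease flags relocation, whose link to suppression remains a correlation from one cell line.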